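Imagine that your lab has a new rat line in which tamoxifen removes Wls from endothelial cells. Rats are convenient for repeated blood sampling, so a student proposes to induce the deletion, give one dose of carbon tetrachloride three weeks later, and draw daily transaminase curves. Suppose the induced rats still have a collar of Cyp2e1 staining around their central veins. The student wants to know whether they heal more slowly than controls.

Before you compare healing, ask whether both groups will have the same wound. Cyp2e1 activates carbon tetrachloride, so it is tempting to assume that the stained collar will die. Yet mice that lose endothelial Wls beforehand keep such a collar and show no detectable injury after one dose. Other mouse zonation mutants behave differently. Removing Rspo3 from stellate cells reduces necrosis, while removing it from endothelium leaves injury as it was. You cannot read the amount of damage from pericentral markers.

Whether these rats are protected is an open question, so have the student run a pilot. Take about three animals per genotype, add mutants given vehicle, and use the proposed schedule. Measure ALT and AST on days 1 and 2, and score necrosis on day 2. If the genotypes match, keep the schedule. If the mutants are less injured, the first thing to try is giving the toxicant before tamoxifen, followed by the same measurements. Start the full recovery experiment on the schedule that gives both groups comparable initial damage.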